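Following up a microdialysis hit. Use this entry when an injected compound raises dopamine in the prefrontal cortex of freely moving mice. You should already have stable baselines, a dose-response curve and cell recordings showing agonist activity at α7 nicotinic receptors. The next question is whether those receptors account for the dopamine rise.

1. Select the blocker by how much brain α7 it occupies, because this decides what a negative result means. The customary methyllycaconitine (MLA) injection may cover under a fifth at 10 mg/kg, making an unchanged response uninformative. NS-6740, at 10 mg/kg subcutaneously, can cover almost all.

2. Check coverage yourself, since occupancy data are sparse and injected MLA works in some laboratories. Dose about four separate mice per condition on your dialysis schedule. Incubate forebrain homogenate with 0.5–1 nM tritiated A-585539 for five minutes at 4°C, filter, and subtract binding remaining in excess MLA. Fractional occupancy is 1 − treated/vehicle specific binding. Vary incubation time, because dissociation lowers the estimate.

3. Confirm inhibition of your compound's α7 currents and screen its other targets, because micromolar NS-6740 also inhibits 5-HT3A.

4. Use a low, dependable compound dose, since excess agonist can overcome blockade.

5. Include blocker-only and known-agonist groups to reveal baseline shifts and demonstrate working blockade.

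6. Follow up a surviving response in knockouts, because NS-6740 may spare signaling that needs no channel opening.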